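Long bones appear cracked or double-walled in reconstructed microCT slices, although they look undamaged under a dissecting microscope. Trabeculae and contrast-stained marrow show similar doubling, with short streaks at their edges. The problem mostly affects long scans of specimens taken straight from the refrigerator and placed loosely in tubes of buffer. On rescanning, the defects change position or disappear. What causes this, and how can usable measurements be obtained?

This is motion artefact. Loose bones shift as the buffer warms, so the projections disagree and edges reconstruct twice. A centre-of-rotation error also doubles edges, but would repeat consistently.

Wrap each bone in buffer-soaked gauze or wedge it with foam, or embed it in 1 to 2% low-melting agarose. Remove bubbles, seal the tube and allow 30 to 60 minutes to reach scanner temperature. Mount it firmly, and confirm stability by comparing projections at the same angle before and after scanning. If movement persists, check the holder and shorten the scan.

Rescan affected specimens, because doubling biases thickness, density and fat volume. If that is impossible, try the reconstruction software's movement correction on the raw projections, then exclude, blind to group, any scans still doubled in the measured region.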